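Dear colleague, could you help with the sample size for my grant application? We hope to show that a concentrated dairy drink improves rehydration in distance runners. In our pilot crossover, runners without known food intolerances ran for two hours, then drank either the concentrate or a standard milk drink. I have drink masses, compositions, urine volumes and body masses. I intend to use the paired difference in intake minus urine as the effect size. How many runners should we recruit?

Your effect size needs checking first. Prolonged running can leave concentrated dairy carbohydrate partly unabsorbed, even in tolerant people. The resulting stool water could cancel or reverse the urine saving, and more runners would only estimate the wrong quantity more precisely.

1. Ask the pilot runners about bowel movements after each visit, and label the existing retention values as upper bounds.
2. Rerun the pilot with every stool weighed for at least four hours, counting none as zero and following up later diarrhoea. This is the essential expense.
3. For each visit, take water consumed, excluding drink solids, and subtract urine, stool water, sweat and respiratory losses. Obtain stool water by drying samples, or multiply stool mass by 0.75–0.90.
4. Inspect the paired differences, because a few runners with diarrhoea can greatly widen their standard deviation, s.
5. For 80% power at two-sided 5% significance, start from n ≈ 8 × (s/d)² + 2, where d is the smallest worthwhile difference in retained water.

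Published evidence is too sparse to supply a correction in place of those measurements.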